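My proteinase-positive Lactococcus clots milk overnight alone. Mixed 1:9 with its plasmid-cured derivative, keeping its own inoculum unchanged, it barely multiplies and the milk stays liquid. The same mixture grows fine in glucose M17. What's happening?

Most likely the cured derivative is acting as a cheater. Milk contains too little free amino acid and peptide for dense growth, so Lactococcus depends on its proteinase, PrtP, to digest casein. The enzyme is anchored to the cell wall, but its products diffuse away, and cured cells normally retain the transporters to take them up. Glucose M17 already supplies plenty of peptides, so the problem disappears there.

Your mixture starts with ten times as many cells but no extra proteinase. The majority can strip the milk's free nitrogen before the producers build up, then capture much of what they release. The producers pay for the enzyme but get too little back to multiply and make more, so at 90% non-producers both strains can stall. This varies between organisms, and some mixtures catch up or even outyield pure producers, so check whether yours is stalled or just delayed.

Check whether curing also removed lactose utilisation, since the two traits often share a plasmid and glucose M17 would hide the loss. Streak the derivative on lactose indicator agar. A lactose-negative strain would contribute little acid, but should also be a weaker competitor for peptides, making cheating a less complete explanation.

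The quickest test is to run the mixture in plain milk, milk with 0.5% casein hydrolysate, milk with 0.5% glucose, and milk with both, alongside each strain alone. Wash the inocula in saline to avoid carrying over peptides or spent medium, and measure pH and counts at 0, 6, 24 and 48 hours. Rescue by hydrolysate alone supports peptide competition, while a need for glucose too points to the lactose defect contributing.

Count the strains separately, including in M17, where turbidity could be entirely the derivative. On buffered milk agar, producers form larger colonies. If they fail even with both supplements, spot neutralised, filtered derivative supernatant on a producer lawn to look for a bacteriocin or phage.

If you just need the mixture to clot, add hydrolysate or reduce the derivative. Trying 9:1, 1:1 and 1:3 with the producer inoculum fixed will show how much it tolerates. Follow these and your 1:9 mixture for several days, until pH and counts level off, so you don't mistake a late clot for failure.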